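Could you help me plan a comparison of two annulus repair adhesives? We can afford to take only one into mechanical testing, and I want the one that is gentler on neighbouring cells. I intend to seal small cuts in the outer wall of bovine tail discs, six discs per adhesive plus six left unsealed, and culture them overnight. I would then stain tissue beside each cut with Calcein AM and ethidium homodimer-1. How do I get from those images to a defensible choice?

Your choice depends on adding a collagenase step before the dyes. The tissue beside those cuts is bovine outer annulus, where direct staining fails to label most living cells but still marks damaged ones. All three groups would look almost entirely dead, and you could reject a harmless adhesive. Small pieces suffer from this too. After pretreatment, expect healthy tissue to score around 90%.

1. **Start killed controls a day ahead.** Snap-freeze spare tissue in liquid nitrogen and thaw it at 37°C, repeat, then hold it in 15 mL PBS at 56°C for 24 hours. Freeze-thawing at −20°C leaves inconsistent green signal.

2. **Get a fresh tail for staining day.** You need live as well as killed controls for each region sampled. Only the live tissue shows that living cells are being detected.

3. **Dissect consistently.** Trim off bone and take 3–5 mm pieces at the same distance from each cut. Set aside separate tissue for any histology, which digestion may distort.

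4. **Digest everything you will stain.** Use Collagenase P at 1 mg/mL in serum-free high-glucose DMEM, for 1 hour at 37°C.

5. **Add the dyes.** Move each piece into 1 mL serum-free medium containing 6.3 µM Calcein AM and 0.8 µM ethidium homodimer-1. Leave it for 1 hour at 37°C, protected from light.

6. **Image at once after two PBS washes.** Choose confocal settings using both controls and keep them for all groups.

7. **Score three or more images per piece.** Calculate 100 × green/(green + red), then average to one value per disc.

The unsealed discs tell you how much viability is lost to cutting and culture alone. Compare each adhesive's digested samples with that baseline, and send the adhesive with the smaller additional loss to mechanical testing.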